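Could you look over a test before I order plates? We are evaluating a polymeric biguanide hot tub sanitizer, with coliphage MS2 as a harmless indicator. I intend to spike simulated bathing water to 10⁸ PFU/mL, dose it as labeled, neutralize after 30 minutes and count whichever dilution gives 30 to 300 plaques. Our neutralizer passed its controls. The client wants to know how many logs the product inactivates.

Order extra plates, because one count cannot answer this. Polymeric biguanide can stick phages together while leaving them infectious. Each cluster yields a single plaque, which inflates apparent inactivation. Your neutralizer controls miss this because they only expose phage to quenched product. The size of the bias is unmeasured, so look for its signs in your own water.

1. Run the label dose, neighboring doses and sanitizer-free water on three separate occasions.
2. Withdraw samples before dosing and after 2, 10, 20 and 30 minutes. Dilute each immediately 1:50 in neutralizer, with identical mixing and holding.
3. Plate every tenfold dilution, even past where you expect nothing, as dilution may release clustered phage.
4. Convert each count to a titer: plaques × 50 ÷ (mL plated × dilution).
5. Look for dilutions that disagree beyond counting error, or later titers that rise beyond the control's variation.

If either recurs, tell the client that suspected aggregation prevents quantification, and do not average. If neither does, quote log₁₀(control/treated) as lost plaque-forming units. Claim destruction only if electron microscopy shows damaged particles.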